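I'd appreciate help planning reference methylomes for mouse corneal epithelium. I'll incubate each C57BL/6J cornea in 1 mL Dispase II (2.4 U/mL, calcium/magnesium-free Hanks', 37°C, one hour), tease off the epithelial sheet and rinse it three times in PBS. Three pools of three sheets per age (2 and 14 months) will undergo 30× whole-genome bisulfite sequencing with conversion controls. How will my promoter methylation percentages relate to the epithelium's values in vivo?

The first comparison is between your hour at 37°C and the speed at which methylation can change. Detachment can induce stress transcripts within minutes, but passive methylation loss requires DNA replication. Basal corneal cells divide roughly every few days, so only around a percent of the DNA would be copied during digestion, and maintenance methylation should continue. Active turnover at most promoters takes many hours to days. Shifting a promoter by five percentage points would require a net change on one in twenty copies, and the likely shift here is well below that.

Next is DNA from other cells. Dispase cleaves at the basement membrane, leaving keratocytes and endothelium largely behind, although a few resident immune cells will come along. Even 3% foreign cells differing by 50 points would move your reading by only 1.5 points. That matters little provided you trim away conjunctiva and treat the limbal boundary consistently at both ages.

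Finally, too little DNA could leave you sequencing duplicates. At roughly 100,000 cells per sheet and 6 pg per cell, a pool holds about 2 μg, or 600,000 copies of each autosomal locus. Even if only 1% survived extraction, bisulfite treatment and library preparation, you would have thousands of copies against the 30 you intend to read.

Your promoter percentages should therefore closely match the in vivo values, averaged over basal, wing and superficial cells, and the isolation can stand as planned. At 30×, a half-methylated CpG has a sampling error of about nine points, which falls to a few points across a well-covered promoter and should still exceed any effect of digestion. As usual with bisulfite, the values include hydroxymethylcytosine, generally a small contribution at promoters, and your conversion controls will define the floor for nearly unmethylated regions.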